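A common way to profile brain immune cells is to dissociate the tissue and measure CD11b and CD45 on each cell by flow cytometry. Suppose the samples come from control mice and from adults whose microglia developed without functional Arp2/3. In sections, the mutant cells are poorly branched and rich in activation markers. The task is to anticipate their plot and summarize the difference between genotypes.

Each dot's position reflects antibody bound to two surface proteins. Neither axis measures shape or activation directly, so reactive histology predicts a rise only if those proteins rise with it. They often do in inflammation. After developmental Arp2/3 loss, however, CD45 can remain low while CD11b falls steeply in only some cells. The result is two clouds within one CD45-low band.

Let H and L be the numbers of CD11b-high and CD11b-low cells. A bright-only gate recovers H, so it misses the fraction f = L/(L + H). A pooled median cannot reveal f either. Both populations must be counted, which means the parent gate cannot depend on CD11b.

Therefore, start from live CD45-positive singlets lacking CD3, CD19, Ly6C and Ly6G. Survey the complete CD11b axis with a fluorescence-minus-one background reference. If two CD45-low clouds emerge, report f and their separate marker intensities for each animal, which also tests for a small CD45 increase.

The biological premise rests on limited evidence. For other developmental deletions, use this procedure to test whether it applies.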